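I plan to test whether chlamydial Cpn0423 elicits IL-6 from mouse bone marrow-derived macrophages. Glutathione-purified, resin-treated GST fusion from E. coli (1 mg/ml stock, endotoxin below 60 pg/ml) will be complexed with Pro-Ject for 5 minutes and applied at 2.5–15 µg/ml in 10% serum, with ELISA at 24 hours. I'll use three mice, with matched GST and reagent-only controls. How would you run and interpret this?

The protein starts in E. coli, so endotoxin could follow it through purification. However, the top dose dilutes the stock about 67-fold, leaving less than 0.9 pg/ml. Macrophages generally need roughly tens to hundreds of pg/ml for substantial IL-6 release, so the measurement would have to be far too low for carryover to explain a clear response. Contamination from shared buffers or Pro-Ject would appear in the reagent-only wells, while identically purified GST checks for the tag and routine bacterial carryover.

During complexing, some protein stays free or sticks to the tube. Serum can then reduce uptake, and some internalised protein is degraded in endosomes. These losses could be considerable, but they would weaken a response rather than create one, so they matter mainly for a negative result. Secreted IL-6 accumulates in the medium, with modest losses by 24 hours, unless toxicity cuts production short.

The plan is sound. Run 2.5, 5, 10 and 15 µg/ml with constant Pro-Ject and buffer volumes, molar-matched GST, untreated wells and an LPS positive control. Check viability at harvest, clear the supernatants, dilute them into the ELISA's range and compare treatments within each mouse. A dose-dependent rise above both GST and reagent alone supports the conclusion that delivered Cpn0423 elicits IL-6, with endotoxin an unlikely explanation. It would not identify the receptor. A flat response should be called negative only after delivery is confirmed.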